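Washing cat feces with chloroform and methanol is meant to make parasites easier to find by PCR. Without the wash, inhibitors can follow the DNA through purification, and control DNA amplifies later in the extract than in water. So a detector's response depends on everything delivered to it, whether or not we meant to measure it.

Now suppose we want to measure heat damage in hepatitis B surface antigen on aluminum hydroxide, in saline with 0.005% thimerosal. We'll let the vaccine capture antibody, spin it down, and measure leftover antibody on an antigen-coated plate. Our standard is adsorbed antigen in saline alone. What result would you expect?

Look at what reaches the plate. Only the samples deliver an extra solute, and if that hinders detection, the standard can't account for it. Thimerosal is our candidate inhibitor, the spin our imperfect purification, and the standard our water control. But pale wells here signify plentiful antigen. I would suspect flattering potency, with losses understated.

With poliovirus-like particles, thimerosal can pull down the maximum signal and change the slope, apparently through the coating antigen or antibody. For hepatitis B we must check, by comparing unheated curves with and without it. If they differ, we needn't wash anything. We keep the identical formulation, preservative and all, at 4 °C, dilute it alongside the heated samples, and fit those samples with its plateaus and slope. A common standard is justified only if the curves coincide.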